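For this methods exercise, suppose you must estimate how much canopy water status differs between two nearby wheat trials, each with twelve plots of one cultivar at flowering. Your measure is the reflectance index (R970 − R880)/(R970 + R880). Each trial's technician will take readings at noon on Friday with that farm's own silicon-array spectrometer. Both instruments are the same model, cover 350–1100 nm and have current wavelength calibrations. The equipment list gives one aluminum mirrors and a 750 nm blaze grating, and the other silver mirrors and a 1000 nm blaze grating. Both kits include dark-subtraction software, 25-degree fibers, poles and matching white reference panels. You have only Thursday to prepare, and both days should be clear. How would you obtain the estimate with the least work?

Because each trial has its own spectrometer, any instrument bias becomes part of the estimated water difference, however many plots are averaged. The question is whether white referencing removes that bias.

Sunlight leaves the canopy or panel, enters equivalent fibers and meets different mirrors and gratings. Their efficiencies multiply canopy and panel signals equally at each wavelength, so they cancel in reflectance. Dark subtraction removes the detector offset, and current calibrations make misplaced bands unlikely.

However, a grating also sends second-order light at 485 nm to the 970 nm pixels, and light at 440 nm to the 880 nm pixels. Silicon responds weakly near 970 nm, so a little leakage matters. An order-sorting filter would largely block it, but none is listed. Different coatings and blazes could readily pass different amounts of this light, along with ordinary scattered light.

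That contribution does not cancel, because the panel is bright in blue while wheat absorbs it strongly. The reference is inflated proportionally more than the canopy reading. If leakage supplied 5% of the panel signal at 970 nm and little at 880 nm, the index would fall by roughly 0.02, resembling a meaningfully wetter canopy. The actual leakage is unknown, and comparing the matching white panels would not reveal it.

Both instruments could be compared over the same canopies on Thursday, but that requires an extra field session and a fitted correction. Since the trials are nearby and contain only 24 plots, carrying one instrument between them is less work. Its residual bias should be similar over one cultivar at one stage. The cost is losing simultaneous readings, which balanced timing under clear skies should largely offset.

Use Thursday to arrange sharing one kit, preferably the silver, 1000 nm blaze unit, which should favor the wanted infrared light. Around noon on Friday, read six plots in the first trial, all twelve in the second, then the remaining six, with routine dark and white references. The difference in mean index should then be a reasonably dependable estimate of relative canopy water status.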